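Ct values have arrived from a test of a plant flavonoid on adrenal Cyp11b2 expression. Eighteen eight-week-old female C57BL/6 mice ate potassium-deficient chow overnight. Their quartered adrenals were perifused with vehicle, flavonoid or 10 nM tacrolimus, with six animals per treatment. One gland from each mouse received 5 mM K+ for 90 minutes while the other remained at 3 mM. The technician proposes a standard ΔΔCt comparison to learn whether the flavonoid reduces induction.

**1. Could the choice of animals have left no response to inhibit?**

That concern arises with male mouse fragments, which, on limited evidence, show no detectable induction under this stimulus. Pooling the sexes can also dilute the effect. These animals were all female, so their tissue should roughly double the transcript. The technician can proceed as proposed.

**2. How is the comparison made?**

Subtract the reference Ct from the Cyp11b2 Ct for every gland. Then subtract each mouse's control value from its stimulated value to obtain ΔΔCt. Compare the six flavonoid values with the six vehicle values, for example by Welch's t-test, and report the difference with its confidence interval. Display each animal's fold change as 2^(−ΔΔCt).

**3. What pattern would support inhibition?**

Vehicle should lie near −1 cycle and tacrolimus near zero. With those routine controls behaving, a flavonoid mean reliably above the vehicle mean indicates reduced induction. A mean close to vehicle means that no inhibition was detected at this concentration, within the precision of the interval.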